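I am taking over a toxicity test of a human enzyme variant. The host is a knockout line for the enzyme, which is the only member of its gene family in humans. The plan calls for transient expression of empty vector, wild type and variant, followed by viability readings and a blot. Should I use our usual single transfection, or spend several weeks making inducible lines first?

Viability after transfection reflects the added protein acting alongside whatever the host already makes. That can mislead when a resident paralog makes wild type toxic and hides a variant's effect, as JIP4 does with JIP3 in HeLa cells. Paralog knockdown is then worth testing. My enzyme has no paralog, though, so there is nothing to knock down. If wild type resembles vector and the variant clearly kills at matched expression, the plain comparison is enough. Should wild type kill for another reason, I would withhold classification. I'll go ahead with the single transfection.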